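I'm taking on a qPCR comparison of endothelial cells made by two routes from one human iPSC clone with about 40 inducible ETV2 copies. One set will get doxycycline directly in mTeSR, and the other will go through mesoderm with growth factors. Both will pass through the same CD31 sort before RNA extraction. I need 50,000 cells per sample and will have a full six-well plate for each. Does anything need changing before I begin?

Induction medium would matter if I were using these cultures unsorted. Directly induced high-copy clones come out less pure in mTeSR than in DMEM/F12 with only doxycycline, and adding insulin to the latter lowers purity. That isn't consistent across labs, so I would check purity and yield here before switching.

But every sample goes through the CD31 sort, which removes the unconverted cells, and each plate should provide far more than I need. Higher starting purity would solve no problem for me. I'll keep mTeSR and book the sorter.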